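Counting responding T cells in a mouse lymph node is meant to tell you whether regulatory cells have curbed their multiplication. Yet on some days the suppressed node holds more responders, probably because they are detained there while those in controls leave. A head count anywhere mixes up how many are being made with how long they stay. Now try a prediction.

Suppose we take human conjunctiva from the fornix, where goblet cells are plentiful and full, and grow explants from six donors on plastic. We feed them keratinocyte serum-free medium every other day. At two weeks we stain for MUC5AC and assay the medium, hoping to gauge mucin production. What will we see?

Again we are asking one look at a container to reveal a rate. The goblet cell is our node, and mucin is the population that may be slow to leave. You will see stained cells and some secretion, and be tempted to call the culture productive. But by then the transcript is undetectable and the full-size protein has nearly disappeared. Old stores could explain this, though the evidence is thin.

So keep freshly isolated epithelium from every donor as your reference, and collect outgrowths on days 7 and 14. Quantify MUC5AC mRNA. Blot for the smear at about 500 kDa and above, since smaller bands can persist. Measure mucin in cells and medium, with equal collection times. When a culture stains but has no transcript, fail it.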